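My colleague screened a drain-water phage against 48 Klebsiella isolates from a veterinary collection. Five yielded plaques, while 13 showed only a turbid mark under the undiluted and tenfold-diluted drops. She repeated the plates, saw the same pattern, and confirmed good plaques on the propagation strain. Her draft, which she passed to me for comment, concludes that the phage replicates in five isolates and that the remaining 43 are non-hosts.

The draft should call those 13 undetermined. Replication that spreads poorly in agar can look just like non-productive damage, however often the plates are repeated. She should add about 0.1 phage per cell to an exponentially growing broth culture of each, then compare titres before and after 24 hours of shaking at 37 °C, removing cells and plating on the propagation strain. Any isolate giving a rise beyond assay error and the cell-free control, in two independent runs with duplicates, belongs in the host range as a host identified in broth.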